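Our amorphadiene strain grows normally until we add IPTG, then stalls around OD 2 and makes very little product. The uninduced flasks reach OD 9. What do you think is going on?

Most likely a toxic pathway intermediate is building up after induction. Assuming you use the mevalonate pathway, the main suspects are IPP, DMAPP and FPP, which accumulate when amorphadiene synthase can't keep up. Next is HMG-CoA, from too little reductase activity, followed by the plain burden of overexpression, especially with T7 promoters. Amorphadiene itself is well tolerated by E. coli, and the uninduced flasks show that your medium and aeration can support good growth.

I'd start with an IPTG series of 0, 10, 25, 50, 100 and 500 µM, inducing at about OD 0.8 and dropping to 25 to 30 °C. Use three fresh transformants and a 10% dodecane overlay, since the product is easily lost to the air, and measure OD and titre at 24 and 48 hours. Include a set induced at OD 2 to 3. Assay the uninduced flasks too, because leaky expression sometimes gives a better titre than full induction.

Alongside that, induce strains carrying only the synthase, only the upper pathway as far as mevalonate, and the full pathway without the synthase. If the synthase alone stalls growth, burden is the problem, so use a weaker promoter or lower copy number. If the upper pathway alone does, suspect HMG-CoA, and add another reductase copy or reduce HMG-CoA synthase expression. If only the full pathway stalls, and your production strain looks much the same, the synthase is probably failing to drain FPP. Check its sequence and its solubility on a gel, then use a codon-optimised copy on a higher-copy plasmid than the pathway. Even then, trc can make too little enzyme, so try the synthase under T7 in a DE3 host, with the pathway on a moderate promoter such as lacUV5. The gain may be small for a plant enzyme like this, so compare growth and titre with trc in the same host.

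Should no IPTG level give both growth and product, put the pathway and synthase under separate inducers so that you can turn the synthase on first. Keep 0.5% glucose in plates and starter cultures to limit leaky expression, and don't pick cells from a stalled flask that eventually recovers, as they are usually mutants that have broken the pathway.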